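When a reagent produces an effect, which of its components is responsible? Kidney fucosidase is used to detect fucose by removing it from sugar chains. Overnight, however, it can also alter chains that have none, probably through traces of a second enzyme, and fucose is overcounted.

Clotting factor X from plasma can likewise carry a little of its activated, protein-cutting form. This disturbs binding measurements with certain partners, possibly by damaging them, and suggests differences in affinity that aren't real. In each case, a component negligible by mass appears to govern the reading.

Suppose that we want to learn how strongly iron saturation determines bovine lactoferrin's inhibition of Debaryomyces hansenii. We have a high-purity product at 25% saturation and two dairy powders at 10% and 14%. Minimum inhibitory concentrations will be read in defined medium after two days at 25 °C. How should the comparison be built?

These materials differ in origin as well as in the variable of interest, so their minor components may differ too. Lactoferrin fragments, like activated factor X, derive from the named protein but behave differently. If the powders are richer in them, a plot of potency against saturation will credit iron with a difference of source. Unlike the unwanted enzymes, the fragments may be useful, so we measure them and leave them active.

Free binding capacity is a poor guide across products. Intact lactoferrin can remain about sixteen times less potent even when depleted below a powder's saturation, probably for lack of fragments. Iron loading can abolish the powder's activity while dialysis spares it, but fragments may be retained, and iron may hinder their release.

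First profile each product by SDS-PAGE at 2 and 100 μg per lane, then divide it in three. Leave one portion untreated. Dialyse another against pH 3 citrate and then water, for a day each. Load the third with ferric nitrilotriacetate at two irons per protein, and dialyse. Remeasure protein and iron, and assay everything together to 1,024 μg/ml. Read the iron effect within each product and the source effect across depleted portions.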